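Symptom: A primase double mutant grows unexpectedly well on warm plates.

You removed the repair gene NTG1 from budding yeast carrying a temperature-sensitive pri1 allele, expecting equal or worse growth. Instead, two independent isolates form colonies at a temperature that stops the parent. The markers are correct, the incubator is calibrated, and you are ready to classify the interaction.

Scoring this as relief from harmful repair may misclassify strains that have merely regained primase. Replication defects can produce and favor suppressors in every isolate you build.

Check: Shift permissive cultures of both scored isolates, their parent and wild type to restrictive temperature until parental Pri1 is depleted. Compare Pri1 by immunoblot, normalized to a loading control.

Action: If levels have rebounded, record "rescue with restored Pri1" and leave the pathway unassigned. Identify the cause by backcrossing, NTG1 add-back and pri1 sequencing. These remain necessary if levels match the parent's, because suppression need not change abundance.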